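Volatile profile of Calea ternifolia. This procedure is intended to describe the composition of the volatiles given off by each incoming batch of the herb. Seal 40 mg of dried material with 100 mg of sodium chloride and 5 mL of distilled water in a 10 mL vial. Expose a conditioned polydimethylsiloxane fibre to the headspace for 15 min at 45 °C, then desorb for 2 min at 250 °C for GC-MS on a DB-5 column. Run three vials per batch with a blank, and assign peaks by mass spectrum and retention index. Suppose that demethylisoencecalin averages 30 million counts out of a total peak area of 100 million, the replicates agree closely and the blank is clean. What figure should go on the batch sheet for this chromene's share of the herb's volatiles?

The arithmetic gives me 30%, but I need to ask what that is a percentage of. Each compound has to leave the herb, pass through salt water into the headspace and then dissolve in the fibre. Those steps discriminate strongly. Polydimethylsiloxane concentrates heavier, hydrophobic compounds far more than small or polar ones, while a 15-minute exposure leaves slow, semivolatile compounds short of equilibrium. A chromene could therefore be greatly overrepresented relative to the vapour, yet underrepresented relative to the volatiles held in the leaf. These biases can be severalfold or more, and I can't assume they cancel.

Mass spectrometric response also differs between compounds, adding a probably smaller error. Close replicates only tell me that the biases repeat, and the clean blank only excludes background contamination.

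So I can't put a true share of the herb's volatiles on the sheet from these data. I'd write "demethylisoencecalin: 30% of total GC-MS peak area by headspace SPME (PDMS, 45 °C, 15 min, salt water), uncorrected", and use it as a fingerprint for comparing batches run identically. An actual composition would require calibrating the chromene and the other major volatiles through the whole procedure, or quantitative headspace trapping with response factors if the emitted vapour is what matters.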